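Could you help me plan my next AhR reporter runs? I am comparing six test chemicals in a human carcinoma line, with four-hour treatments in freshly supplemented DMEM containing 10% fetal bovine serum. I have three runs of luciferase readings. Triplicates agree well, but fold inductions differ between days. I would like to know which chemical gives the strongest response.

Each reading reflects activation by both your chemical and the medium. DMEM alone, even shielded from light, can give hundreds of times the signal in phosphate-buffered saline (PBS). Bovine serum dampens that erratically, so your denominator can shift daily.

For those four hours, replace the medium with treatments in warm calcium- and magnesium-free PBS. Run a second set in pure adult human serum. Divide by solvent-matched controls within each fluid, and rank separately, because the winner can change. This rests on few replicates, so check both baselines against DMEM on several days.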